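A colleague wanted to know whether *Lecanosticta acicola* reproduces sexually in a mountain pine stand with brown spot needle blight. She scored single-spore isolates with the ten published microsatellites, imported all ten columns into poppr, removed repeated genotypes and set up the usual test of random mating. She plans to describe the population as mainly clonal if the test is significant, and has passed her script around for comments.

The script counts two regions twice. In the reference assembly, MD11 lies inside MD1 and MD6 overlaps MD10, leaving at most eight independent loci. Overlapping markers are inherited together but permuted separately, which can raise the association index r̄d even under random mating. Removing clones does not fix that. She should keep the more reliably scored member of each pair plus the other six, redefine genotypes, and only then clone-correct and run `ia` with 999 permutations. Swapping in the omitted partners should preserve her conclusion. Significance that needs both partners points to redundancy.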